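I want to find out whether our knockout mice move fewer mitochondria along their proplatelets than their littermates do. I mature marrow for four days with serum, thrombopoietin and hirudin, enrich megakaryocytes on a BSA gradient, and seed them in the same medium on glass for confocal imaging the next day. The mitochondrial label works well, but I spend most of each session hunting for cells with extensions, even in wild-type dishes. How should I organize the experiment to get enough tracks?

Your tracking depends on how many cells extend proplatelets, and seeding them back into serum probably reduces that number. Extension happens almost solely in G1. Serum withdrawal seems to arrest mature cells there, bringing more into production within a day. Experience varies among labs, so establish the benefit before booking more confocal time.

1. Continue maturing both genotypes in DMEM with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. They need those days of endomitosis, so do not starve them early.
2. As soon as the cells come off the gradient, give them a gentle serum-free wash and seed them in warm DMEM without serum. You can drop hirudin now, since starvation works without it.
3. For at least three independent preparations per genotype, also seed matching dishes in your present medium. Use one thrombopoietin concentration throughout, as its role after enrichment is unresolved.
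4. Collect widefield images hourly for 24 hours. Divide proplatelet-bearing megakaryocytes by all megakaryocytes and multiply by 100.
5. Adopt the switch if the absolute number of productive cells rises and viability holds. A higher percentage alone might reflect lost round cells. Check that the processes are beaded and rich in tubulin.
6. Use those movies to choose one confocal time window for both genotypes. Working blind to genotype, count mitochondria passing a fixed point on each shaft per minute, and treat the mouse as the replicate.
7. Track some cells in serum too, comparing genotypes only within a medium. Starvation makes tips smaller and more plentiful, which could affect how mitochondria are distributed.

If your labeling turns out to require serum, try 50 nM palbociclib against vehicle in complete medium after enrichment. This CDK4/6 inhibitor also increases proplatelet formation in marrow cells, though adding it to starvation has no established advantage.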